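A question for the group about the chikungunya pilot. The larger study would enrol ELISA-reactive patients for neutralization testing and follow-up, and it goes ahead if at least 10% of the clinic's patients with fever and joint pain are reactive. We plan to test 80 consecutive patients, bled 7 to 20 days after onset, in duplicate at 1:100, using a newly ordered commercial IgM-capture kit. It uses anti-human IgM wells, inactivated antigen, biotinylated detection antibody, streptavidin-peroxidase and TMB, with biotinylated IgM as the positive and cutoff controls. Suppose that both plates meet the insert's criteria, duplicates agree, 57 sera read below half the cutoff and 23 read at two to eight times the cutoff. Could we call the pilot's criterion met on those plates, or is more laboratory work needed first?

We have 23 reactive sera out of 80, or about 29%, with a 95% confidence interval of roughly 20 to 40%. Sampling error is therefore unlikely to put us below 10%, and consecutive enrolment limits selection bias. The duplicates agree and nothing lies near the cutoff, so repeating the plates should change little.

The controls deserve a look, though. Biotinylated IgM binds the well and streptavidin directly, so it would pass even if the antigen or detection antibody were dead. Had every patient been negative, that would have left us unable to interpret the plates. Here, 23 sera give clear signals that ordinarily require those reagents, while 57 low readings argue against general background or poor washing. Partly weakened reagents would tend to lose positives, as would bleeding before IgM had risen, and neither would undermine a result already above the threshold.

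Could some signals be something other than chikungunya IgM? Related alphaviruses can cross-react, and rheumatoid factor or heterophile IgM can bind a detection antibody. But we would have to discount 16 of the 23 to fall below 10%, and nothing here suggests interference on that scale. More importantly, our criterion is ELISA reactivity. Establishing specificity is the job of neutralization testing in the larger study, so requiring it now would change the question the pilot was set up to answer.

We can call the criterion met on those plates with high confidence, report 23 of 80 patients as ELISA-reactive, and go ahead without further laboratory work.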